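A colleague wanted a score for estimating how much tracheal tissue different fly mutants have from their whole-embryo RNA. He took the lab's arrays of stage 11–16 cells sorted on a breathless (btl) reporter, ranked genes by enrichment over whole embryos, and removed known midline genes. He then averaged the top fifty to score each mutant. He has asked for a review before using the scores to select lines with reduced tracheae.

The fifty genes need to be verified before any line is selected. Although btl is a good imaging marker, its activity extends into amnioserosa, lateral ectoderm and endoderm. Sorting collects those cells along with trachea, and deleting midline genes does nothing about them. A mutant with normal airways and a defective amnioserosa could thus receive a low score.

I recommend the following work.

1. Examine the exact reporter at high gain throughout embryos of stages 11–16, and record everywhere it is expressed. Knowledge of this broad pattern rests on one direct reporter. A btl-GAL4 line is untested for sorting and would need the same scrutiny.
2. Look up trachealess, single-minded, twist and markers of each additional labelled tissue in the arrays. Pure cells making up 5–10% of the embryo would enrich an exclusive marker ten- to twentyfold, whereas a btl sort may only double trachealess. That alone does not measure purity, since arrays compress ratios and trachealess is expressed elsewhere. Comparable enrichment of other tissues' markers is the stronger warning.
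3. Sort a small batch at several stringencies and repeat those ratios by qPCR. Lingering twist suggests mesodermal carryover, which stricter gating may reduce. Off-target markers that keep pace with trachealess implicate the label.
4. Group genes into log2 signal bins about 0.5 wide, and count those annotated in situ as tracheal, ubiquitous, elsewhere or unexpressed. Be prepared for around half of those with known expression to lie outside trachea and midline. Some apparently unexpressed genes may reflect failed staining.
5. Most importantly, rebuild the score from genes whose staining is confined to trachea. If too few qualify, profile again with a validated alternative enhancer or an intersection of two labels.

The existing arrays remain useful for nominating candidates, provided they are described as profiles of reporter-positive cells.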